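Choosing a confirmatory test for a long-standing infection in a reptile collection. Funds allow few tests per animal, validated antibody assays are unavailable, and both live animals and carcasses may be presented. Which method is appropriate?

I'd use pathogen-specific PCR, with sequencing of the product to confirm positives. It needs no species-specific antibody reagents, works on both live animals and carcasses, and is affordable at one or two tests per animal. Use an established qPCR where one exists, since chronic infections often have low loads, or a consensus PCR for the group when strains vary widely.

1. In live animals, sample where the suspected agent is shed. That usually means oral or choanal swabs for herpesviruses and nidoviruses, nasal flushes for Mycoplasma, cloacal swabs for adenoviruses, blood and oesophageal swabs for reptarenaviruses, and faeces or gastric lavage for Cryptosporidium. RNA viruses need a reverse transcription step.
2. To save money, combine swabs from one animal in a single extraction, and test the longest-affected animals first.
3. From carcasses, take lesions and major organs in duplicate, freezing one set, ideally at minus 80°C, and fixing the other in 10% neutral buffered formalin.
4. Include an extraction blank and an inhibition control, because faeces and urates often inhibit PCR.
5. Keep suspect animals that test negative separate and retest after four to eight weeks, as intermittent shedding means one negative cannot clear them.

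PCR demonstrates the agent's presence, so histopathology on a fresh carcass is the best extra spend if you need to show that it is causing disease. It is also the better starting point when you have no firm suspect. In situ hybridisation is useful for placing the organism within lesions in fixed tissue, but is less widely available and needs biopsies from live animals. Choose culture when you suspect a bacterium or fungus and need susceptibility results, and tell the laboratory it is from a reptile so that they can adjust incubation temperatures.

If the agent is Cryptosporidium, insist on species identification, because parasites from feeder rodents can pass through a snake and give a misleading positive.

If it is sunshinevirus in pythons and you also need live virus, take serial oral-cloacal swabs, since shedding persists but fluctuates, and culture filtered fluid from the one with the highest qPCR load. From carcasses, culture pooled liver and kidney. Keep brain for histology and PCR, as months into infection it may grow nothing despite its lesions. Recovery is uncertain, so check negative cultures against PCR of the original sample.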